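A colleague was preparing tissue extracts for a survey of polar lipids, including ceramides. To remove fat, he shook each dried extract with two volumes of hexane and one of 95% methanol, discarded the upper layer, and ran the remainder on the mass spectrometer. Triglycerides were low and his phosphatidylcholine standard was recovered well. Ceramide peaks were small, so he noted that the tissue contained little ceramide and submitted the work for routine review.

The conclusion about ceramides is not yet supported, because much of that class probably left with the hexane. Phosphatidylcholine favors methanol whether it is wet or dry, so its recovery says nothing about them. Ceramides partition more like cholesterol, and 5% water typically cuts their signal to less than half of what anhydrous methanol retains. A normal-looking chain-length profile would be no reassurance, since the loss has no evident chain-length trend.

He should repeat the preparation with 2% water in the methanol, carefully measured, keeping the single 2:1 partition. That reduces the penalty to around a quarter and still takes out most triglycerides and cholesteryl esters. He should also add a deuterated ceramide before extraction and quantify against it.

Recovery can differ among tissues, so he should run pooled extract in triplicate at 0%, 2% and 5% water and save both layers. For each class, the methanol share is M/(M + H), where M and H are the methanol and hexane amounts corrected for dilution and response. The driest mixture that clears enough fat is the one to adopt.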